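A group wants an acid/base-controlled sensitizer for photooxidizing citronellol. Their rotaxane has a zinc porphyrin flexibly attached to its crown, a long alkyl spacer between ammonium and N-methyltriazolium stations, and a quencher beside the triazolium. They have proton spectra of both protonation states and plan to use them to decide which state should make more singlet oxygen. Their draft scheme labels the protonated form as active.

Quenching depends on the distance from porphyrin to quencher, which ring position alone does not fix. The methyl shift reports on that approach, as a simple model shows.

Let p be the fraction of molecules whose porphyrin lies against the triazolium, S the shielding from that contact, and C the shielding from an encircling crown. With an unshielded shift δ₀ and rapid conformational averaging, the two states give:

δ(acid) = δ₀ − S·p(acid)

δ(base) = δ₀ − S·p(base) − C

Subtracting gives Δδ = S[p(acid) − p(base)] − C.

An extended drawing sets both fractions to zero and predicts an upfield change. With a flexibly tethered porphyrin, however, expect about +0.6 ppm. In this model, a positive value requires more contact in the protonated dication, where electrostatics and π-stacking favor folding. Since the quencher adjoins the triazolium, the protonated form is probably the more strongly quenched, and the draft label is probably backward.

To apply this, first verify shuttling from the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (+0.7 ppm) and the ammonium's flanking CH₂ groups (−1.2 ppm). Then read the sign of the methyl change. Switch a porphyrin-free analogue, for which S is zero and Δδ should be negative. Look also for changes of 0.1–0.4 ppm remote from either station.

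For distances, search both states repeatedly with CREST and GFN-xTB, keeping closed, half-open and open conformers classified by solvent-accessible area and zinc contacts. Calculate G = E(gas, DFT) + G(thermal) + ΔG(solvation), weight by exp(−ΔG/RT), and check that the populated shapes account for the shifts.

Finally, measure singlet oxygen in both states. The folding picture rests largely on calculations, and too short a spacer can leave both forms quenched.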